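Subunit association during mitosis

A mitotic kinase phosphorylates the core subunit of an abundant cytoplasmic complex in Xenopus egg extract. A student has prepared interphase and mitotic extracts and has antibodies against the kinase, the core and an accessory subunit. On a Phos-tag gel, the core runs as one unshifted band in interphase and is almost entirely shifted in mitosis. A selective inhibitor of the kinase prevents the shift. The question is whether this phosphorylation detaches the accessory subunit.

Begin by asking how much of the complex could be affected. When a change exists only in the few complexes that a kinase is holding, precipitating a subunit dilutes it beyond detection, and the kinase makes the better bait. Here the gel shows that nearly every core molecule carries the modification. The product has accumulated throughout the extract, however little remains attached to the enzyme. A conventional co-immunoprecipitation of the core is therefore appropriate.

1. Take equal amounts of interphase extract, mitotic extract and inhibitor-treated mitotic extract. Dilute them in a cold, mild buffer containing phosphatase inhibitors, and reserve some of each as input.
2. Add beads bearing a core antibody that recognizes both phosphorylated and unphosphorylated protein. Prepare matching tubes with nonspecific IgG.
3. Incubate in the cold, give every tube the same washes, and elute in sample buffer. Confirm that the interphase complex survives this handling.
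4. Blot inputs and eluates for core and accessory subunits, avoiding saturated exposures. Run a portion on a Phos-tag gel to verify that the modification lasted through the procedure.
5. Subtract background and calculate the accessory/core ratio for each eluate. Divide the mitotic ratio by the interphase ratio to estimate the proportion of association remaining.
6. Repeat with extracts from separate batches of eggs.

The result can be read at face value. If phosphorylation detaches the accessory subunit from most modified complexes, most of its signal will disappear from the mitotic eluate while its input stays constant. Preservation of the ratio by the inhibitor ties the loss to kinase activity, although a phosphosite mutant is needed to assign it to the core's own modification. If the ratio is unchanged, phosphorylation does not cause appreciable detachment under these conditions, since there is no large unmodified population to conceal it.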